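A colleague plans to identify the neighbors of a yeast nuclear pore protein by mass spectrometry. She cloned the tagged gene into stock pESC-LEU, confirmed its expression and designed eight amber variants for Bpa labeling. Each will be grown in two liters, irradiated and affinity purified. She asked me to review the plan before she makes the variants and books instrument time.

The vector needs fixing first. A leucine tRNA gene starts 463 nucleotides upstream of its LEU2 start codon and reportedly cuts Bpa incorporation sharply. Her expression check cannot reveal this, and scarce cross-links could leave real neighbors unidentified. She should confirm that HpaI and SfoI cut only within that gene, digest with both, purify the backbone and religate its blunt ends. After sequencing the junction and confirming growth without leucine, she can derive all eight variants. The evidence is only qualitative, but comparing one variant on both backbones would show her the effect.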